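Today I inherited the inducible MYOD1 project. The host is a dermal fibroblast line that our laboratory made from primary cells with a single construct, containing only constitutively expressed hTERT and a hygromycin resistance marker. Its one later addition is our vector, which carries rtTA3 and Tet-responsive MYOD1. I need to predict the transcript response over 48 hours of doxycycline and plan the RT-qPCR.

Before trusting a vector's advertised behavior, I check what the host already makes. Lines immortalized with Tet-Off machinery, such as HGrC1, contain tTA, which turns on Tet-responsive promoters without any drug. Our fibroblasts received only constitutive hTERT and a resistance marker before this vector, so they have no source of tTA. Ordinary Tet-On expectations apply.

I will predict low starting expression and a rise of roughly 10-100-fold, with the exact size to be measured. I will plate matched wells with and without doxycycline and harvest at 0, 24 and 48 hours. The primers should be specific to the transgene, and I will include controls without reverse transcriptase to detect vector DNA.

For each sample, ΔCt is the MYOD1 transgene Ct minus the reference Ct. Fold induction at each harvest is 2^(untreated ΔCt − treated ΔCt). Those same measurements will show whether untreated expression is a small fraction of the treated level, as I expect. I can keep this vector and host, and seed the plates tomorrow.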